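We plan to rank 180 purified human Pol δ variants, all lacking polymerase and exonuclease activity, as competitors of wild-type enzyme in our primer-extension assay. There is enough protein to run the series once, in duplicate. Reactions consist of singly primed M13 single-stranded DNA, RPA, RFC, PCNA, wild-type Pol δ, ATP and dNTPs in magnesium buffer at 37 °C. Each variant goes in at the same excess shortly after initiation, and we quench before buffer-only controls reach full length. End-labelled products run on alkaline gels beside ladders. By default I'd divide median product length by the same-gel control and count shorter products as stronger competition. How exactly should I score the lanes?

We want product length to reflect how much each variant keeps wild-type Pol δ from working, so let's see what else could move it. A variant that extended primers would hide its own competition, and one that degraded them would exaggerate it. All 180 lack both activities, which removes those explanations. A variant might occupy the primer terminus or tie up PCNA, but either denies wild type something it needs and counts as competition in this assay. Preparations could differ in their folded fraction, so we are ranking the proteins as purified, a limit that no scoring formula would remove.

Next we look at the denominator. If controls ran to the end of the template, they would stop while inhibited reactions caught up, hiding weak competitors. We quench before that happens. Adding variants after initiation also limits effects on initial clamp loading, while the same-gel control and ladders account for differences between gels.

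Some synthesis occurs before the variant arrives, so even a perfect competitor won't score zero. With the same timing throughout, though, that short head start is common to every lane. Subtracting it would stretch the scale without changing the order.

Could the median itself mislead us? With incorporated label, long products would be disproportionately bright, but our end label gives one signal per molecule, so the intensity median is the molecular median. Alkaline gels separate the strands from the template and bound proteins, so tighter binding won't shift migration. M13 pause sites may bunch similar variants together, but they are the same sites in every reaction and are unlikely to reverse a substantial difference.

We therefore run little risk of misranking by keeping the default. We find the position that halves each lane's background-subtracted product signal, convert it to nucleotides using the ladder and divide by the same-gel control median. Then we average the duplicates and rank the smallest ratio as the strongest competitor, treating differences within duplicate scatter as ties.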